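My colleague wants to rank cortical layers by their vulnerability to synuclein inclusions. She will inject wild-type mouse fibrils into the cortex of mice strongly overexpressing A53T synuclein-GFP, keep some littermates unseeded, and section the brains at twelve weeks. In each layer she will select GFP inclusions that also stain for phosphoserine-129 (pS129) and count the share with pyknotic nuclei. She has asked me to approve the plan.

As written, this would mostly describe astrocytes, which hold about 90% of inclusions after 50 days in these mice. Inclusion-bearing neurons typically last about a week, whereas non-neuronal hosts, most likely astrocytes in the main, last over 80 days. A layer whose affected neurons have already been cleared could look resistant. She needs NeuN, GFAP and Iba1 labelling, plus a harvest before day 50.

I also suspect that her selection rule will miss deaths, since a few GFP inclusions can lack pS129, often where nuclei are pyknotic. She should threshold GFP on unseeded littermates, mark compact inclusions without seeing pS129, and compare each mouse's pyknotic fraction with and without that requirement.

Matching fractions would change my mind. So would finding that the extra objects are engulfed, or fail to bind an amyloid dye distinguishable from GFP and DAPI. If they are dye-positive, unengulfed and raise the estimate, she should try defining inclusions by GFP morphology.

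I will approve once the plan reports both estimates by layer, cell type and harvest.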